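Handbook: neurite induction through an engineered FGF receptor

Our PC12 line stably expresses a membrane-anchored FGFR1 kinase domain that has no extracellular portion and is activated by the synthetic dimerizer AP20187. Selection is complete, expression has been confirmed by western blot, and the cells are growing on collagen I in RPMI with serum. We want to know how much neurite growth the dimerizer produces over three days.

Use ordinary culture and a vehicle comparison. Extra precautions are needed when cells make the ligand for their introduced receptor. PC12 cells given D1, for example, apparently respond to their own dopamine, so they are grown with an antagonist, washed and assayed under reserpine. This construct responds to a synthetic compound that the cells cannot make, so neither drug has a role here.

1. Passage the line in its usual medium, since there is no secreted ligand to block.
2. Seed sparsely on collagen I and leave overnight, so that cells attach and their processes can be traced separately.
3. Add a dilution series of AP20187, with vehicle wells alongside. Match the solvent throughout, because it can affect morphology.
4. Treat parental cells with the highest dose to reveal effects unrelated to the construct.
5. Include NGF wells to confirm that the cells can extend neurites.
6. At 72 hours, divide total neurite length by cell count to allow for differences in density. Subtract the vehicle mean from each treated value to obtain the dimerizer's effect.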